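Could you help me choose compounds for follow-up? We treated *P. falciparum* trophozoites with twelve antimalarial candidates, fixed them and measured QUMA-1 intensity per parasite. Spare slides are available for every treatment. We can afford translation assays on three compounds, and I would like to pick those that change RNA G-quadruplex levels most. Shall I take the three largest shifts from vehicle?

Hold the shortlist, because those shifts could reflect DNA. Although QUMA-1 is RNA-selective in human cells, much of its parasite signal appears nuclear and DNase-sensitive, and only part is RNase-sensitive. Total intensity therefore overstates RNA, and the evidence is too limited to supply a correction.

For each compound and vehicle, give stage-matched, permeabilised slides DNase (about 0.12 U/µl), RNases A and T1, or buffer for an hour at 37°C. Then stain, including DAPI to verify DNA removal. Shortlist provisionally by changes in the signal that survives DNase but disappears with RNase.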